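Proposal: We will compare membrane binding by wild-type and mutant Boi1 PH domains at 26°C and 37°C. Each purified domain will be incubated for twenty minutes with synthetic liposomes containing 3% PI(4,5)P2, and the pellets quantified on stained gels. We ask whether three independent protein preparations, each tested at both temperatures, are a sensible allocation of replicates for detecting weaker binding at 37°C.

Review: One warm condition represents heat here, which can mislead when heating also prompts a system to offset the damage. In yeast lacking BOI2, several full-length boi1 mutants, obtainable on centromeric plasmids but not by integration, fail at 35°C yet grow at 37°C, possibly because PI(4,5)P2 rises. Growth screens therefore belong at 35°C.

Such compensation needs a responding cell, however, and these tubes contain only protein and lipid mixed to a recipe. Nothing in them can make more PI(4,5)P2. Keep the two temperatures and the three preparations, run mutant and wild type side by side, and compare their bound fractions within each preparation.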